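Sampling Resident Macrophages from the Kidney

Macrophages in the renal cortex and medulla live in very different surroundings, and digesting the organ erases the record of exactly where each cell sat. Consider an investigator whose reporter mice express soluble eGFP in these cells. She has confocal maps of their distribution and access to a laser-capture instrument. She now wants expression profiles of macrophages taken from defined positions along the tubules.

The preparation must preserve both fluorescence and RNA. Freezing untreated tissue tends to sacrifice the first, and aldehyde fixation damages the second. In mouse brain, sucrose treatment without fixative preserves both well enough for capture and sequencing. That experience comes from a single laboratory, so kidney requires its own pilot.

Perfuse one mouse with 20 ml of phosphate-buffered saline, followed by 20 ml of 20% sucrose in that buffer. Leave the kidney overnight in cold, buffered 30% sucrose. These are the decisive steps, and they must precede freezing in isopentane at −40 °C.

Prepare 8-µm cryosections and take the frozen slides straight into 70% ethanol. After one minute, give them a minute in 95% ethanol, two one-minute changes of absolute ethanol and two five-minute changes of xylene. Dry them under vacuum for an hour or more, and collect cells during the next three hours.

Proceed if macrophages are recognizable when completely dry and the remaining tissue gives good RNA, ideally with an integrity number above 8. Reserve fixation or rapid immunolabelling for a failed pilot.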